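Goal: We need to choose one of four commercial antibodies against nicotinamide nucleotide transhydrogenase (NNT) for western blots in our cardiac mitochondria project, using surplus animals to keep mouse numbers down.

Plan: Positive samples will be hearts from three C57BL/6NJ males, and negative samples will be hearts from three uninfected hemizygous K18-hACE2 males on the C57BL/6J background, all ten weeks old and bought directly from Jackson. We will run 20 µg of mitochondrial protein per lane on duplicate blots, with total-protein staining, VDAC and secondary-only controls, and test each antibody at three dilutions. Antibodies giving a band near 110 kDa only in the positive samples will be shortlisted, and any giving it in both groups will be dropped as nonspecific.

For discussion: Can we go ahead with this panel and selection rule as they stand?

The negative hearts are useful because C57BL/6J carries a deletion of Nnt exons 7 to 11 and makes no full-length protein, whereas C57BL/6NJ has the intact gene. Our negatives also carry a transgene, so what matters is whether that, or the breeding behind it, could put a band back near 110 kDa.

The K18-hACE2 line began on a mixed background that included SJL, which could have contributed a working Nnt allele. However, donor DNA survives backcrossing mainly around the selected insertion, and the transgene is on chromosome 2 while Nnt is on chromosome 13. That makes loss of the SJL allele likely after enough backcrosses, but do we know that it happened in these animals? We have a background label and a supplier, with no pedigree or Nnt genotype. One surviving intact copy would put real NNT in a supposedly negative lane. Every good antibody would then give a band in both groups, and our rule would discard it. VDAC, total-protein staining and the secondary-only controls would all look normal, so nothing on the blot would distinguish that mistake from cross-reactivity.

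The risk is cheap to remove. Before preparing mitochondria, we should take an ear punch from each K18-hACE2 male and run a PCR that distinguishes the intact and deleted Nnt alleles, using C57BL/6NJ DNA as the intact reference. Only animals homozygous for the deletion should serve as negatives, and any carrier should be replaced with a surplus C57BL/6J mouse verified in the same way. We should not apply the selection rule until those genotypes are in hand.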